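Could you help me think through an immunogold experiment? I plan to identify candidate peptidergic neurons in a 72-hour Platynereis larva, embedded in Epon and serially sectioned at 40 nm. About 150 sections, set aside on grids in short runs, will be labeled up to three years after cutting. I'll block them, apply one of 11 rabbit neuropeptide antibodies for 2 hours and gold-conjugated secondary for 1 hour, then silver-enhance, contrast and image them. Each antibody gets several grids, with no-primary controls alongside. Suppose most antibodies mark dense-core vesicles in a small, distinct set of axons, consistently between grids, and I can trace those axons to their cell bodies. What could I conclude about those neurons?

Three years of storage could reduce antigen accessibility, but fixed peptides embedded in Epon are generally quite stable, and deterioration would mainly remove signal. It would not create reproducible labeling of dense-core vesicles in particular axons. Your supposed result shows that enough antigen survived for those antibodies.

Antibody specificity also deserves thought, since no-primary controls only test the detection reagents. General stickiness of vesicles or rabbit IgG would tend to mark the same axons with every antibody, so distinct patterns argue strongly against it. Cross-reaction between peptides with similar amidated ends remains possible, and matters chiefly if you want to name the exact precursor gene.

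You could reasonably conclude that the traced neurons are peptidergic and contain vesicles immunoreactive for the corresponding neuropeptides, giving you likely peptide identities for individual reconstructed cells. Matching their cell body positions to precursor in situ hybridization would strengthen assignments within related peptide families. The labeling would not establish release or function, or exclude additional transmitters, and unlabeled axons may still contain peptides that you missed in these sections.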